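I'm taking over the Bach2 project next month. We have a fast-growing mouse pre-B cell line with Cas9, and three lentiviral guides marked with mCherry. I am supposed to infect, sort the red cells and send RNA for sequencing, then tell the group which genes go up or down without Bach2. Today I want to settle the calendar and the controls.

Ordinarily I'd give the cells a week to reach a fuller knockout, but that week could take the response with it. Gata3 is my warning: in mouse Hoxb8-FL pools, its signature is there on days 3–5 and has vanished by day 7. Not every lab gets the same outcome, and I can't say that Bach2 will follow, so I'll look for myself.

The booking that matters is day 4. If Bach2 is essential in this line, day 2 would be a usable alternative. I'll also run a blot, since abundant leftover protein in edited cells would justify holding off just until it clears.

Red doesn't mean null, so I should expect muted fold changes. I'll use eight replicates per guide and collect non-targeting and safe-locus cultures alongside them.

I'll carry part of every culture to day 8, then compare expression effects and deep-sequenced frameshift frequencies across the two dates. An equally strong response would let me use day 8 in future. For now, day 4 goes on the calendar.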